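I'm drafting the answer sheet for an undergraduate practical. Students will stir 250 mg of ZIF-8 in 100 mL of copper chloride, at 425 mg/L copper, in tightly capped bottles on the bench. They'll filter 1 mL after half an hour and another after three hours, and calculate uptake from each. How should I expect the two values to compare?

With the bottles capped, you can forget about evaporation concentrating the second sample. Ask instead whether both samples will have been in contact with the same substance. The familiar curve that climbs and flattens assumes a sorbent that stays intact. One that converts to something else along the way may grab a solute quickly and then fail to keep it.

ZIF-8 can change crystal structure in this solution. If your sheet says that the later uptake must be equal or higher, students with sound results could be marked wrong.

With your recipe, the second value may well be lower by 20–25%, falling from roughly 150 mg/g to roughly 115–120 mg/g. Having plenty of sorbent doesn't rule this out. The copper is probably held only weakly while the framework falls apart, though that is an inference. Other groups have had mixed results, so rehearse with the class's own powder.

Run three bottles, sampling at 10, 20, 30, 45, 60, 90, 120 and 180 minutes and again the next day. If dissolved copper rises by more than the spread between bottles, have the sheet call the first value transient, and reserve "equilibrium" for the late plateau.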